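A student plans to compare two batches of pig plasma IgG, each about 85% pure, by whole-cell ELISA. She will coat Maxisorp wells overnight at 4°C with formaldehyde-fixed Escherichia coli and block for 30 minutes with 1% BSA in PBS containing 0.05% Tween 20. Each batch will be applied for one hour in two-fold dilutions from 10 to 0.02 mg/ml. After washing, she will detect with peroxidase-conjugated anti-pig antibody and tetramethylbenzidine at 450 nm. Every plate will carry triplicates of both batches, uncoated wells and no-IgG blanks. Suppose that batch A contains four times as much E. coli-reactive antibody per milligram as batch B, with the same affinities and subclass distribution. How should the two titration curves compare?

The obvious expectation is that batch A will give the same curve as batch B, shifted fourfold towards lower IgG concentrations. With matching affinities and subclasses, the signal depends on the concentration of reactive antibody, and A supplies the same amount in a quarter as much IgG.

Nonspecific sticking could obscure this, since 10 mg/ml is a great deal of IgG and some will adhere to plastic or fixed cells. To erase the difference, however, it would have to dominate across the whole series. The wells are blocked with BSA and Tween, and the dilutions span about 500-fold, so weak sticking should fade while specific binding remains measurable. The batches are also equally pure and compared at equal concentrations, so they should have similar backgrounds. The uncoated wells will reveal binding to plastic, although not to the bacteria themselves. The likely effect is some extra signal in the most concentrated wells, which are already the least informative because they approach saturation.

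The fourfold shift therefore holds. On a plot of background-corrected absorbance against log concentration, the curves should be roughly parallel through their sloping portions, with A two doubling dilutions to the left of B. For example, A at 0.16 mg/ml should read about the same as B at 0.63 mg/ml. They should converge if they reach a plateau, and A's titre at a fixed absorbance on the slope should be about four times B's.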